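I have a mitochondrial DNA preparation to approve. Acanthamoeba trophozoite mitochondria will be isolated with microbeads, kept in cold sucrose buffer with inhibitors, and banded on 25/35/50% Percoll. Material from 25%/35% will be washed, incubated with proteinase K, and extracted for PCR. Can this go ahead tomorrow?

Protease and a density gradient in one procedure make me pause, because cutting away light attachments can leave a particle denser. Digested Acanthamoeba mitochondria sink intact to 35%/50%, probably because membranes that buoyed them have come loose. But that requires the enzyme to act before the spin. Here it first meets the sample after the band has left the tube. The only addition beforehand that might seem to affect density is the beads, and they don't change the interface.

I'll approve it as written. We'll spin at 42,000 g for an hour at 4 °C and draw about 2 mL from 25%/35%, where mitochondria that haven't yet seen protease collect.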